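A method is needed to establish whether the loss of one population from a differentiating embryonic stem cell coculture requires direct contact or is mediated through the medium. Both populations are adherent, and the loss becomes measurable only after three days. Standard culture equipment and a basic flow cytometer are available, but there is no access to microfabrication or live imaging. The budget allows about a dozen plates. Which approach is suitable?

Use a Transwell coculture with 0.4 µm inserts, which shares medium continuously while preventing contact. Grow the susceptible population in the well beneath inserts carrying the same cells, the other population, or a mixture, which tests for factors released only after contact. Include a direct coculture as the positive control.

Match cell numbers, medium volume and feeding, and count live cells by flow with counting beads on days three and four. Three independent repeats with duplicate wells fit within six 12-well plates. Seed sparsely and feed daily, since crowding can protect defective mouse ES cells, probably by depleting proline. This varies between systems, so first confirm the loss in direct coculture at your chosen cell number and volume.

Loss across the membrane indicates a medium-borne effect. Loss only in direct coculture indicates contact or a very short-range signal, which this method cannot distinguish.

If inserts are too expensive, transfer filtered conditioned medium daily, mixed 1:1 with fresh medium, although this can miss unstable factors.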